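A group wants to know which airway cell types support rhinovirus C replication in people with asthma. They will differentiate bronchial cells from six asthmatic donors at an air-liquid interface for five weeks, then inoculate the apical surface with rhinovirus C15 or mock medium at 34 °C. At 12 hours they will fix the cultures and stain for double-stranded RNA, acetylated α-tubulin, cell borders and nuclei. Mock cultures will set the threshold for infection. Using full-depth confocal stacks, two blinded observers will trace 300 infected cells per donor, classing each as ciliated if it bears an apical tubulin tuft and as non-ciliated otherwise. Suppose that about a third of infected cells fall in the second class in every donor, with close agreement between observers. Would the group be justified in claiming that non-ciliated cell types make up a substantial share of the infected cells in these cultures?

Double-stranded RNA is a reasonable marker of replication, since incoming virions carry a single strand and the mock cultures define background staining. Signal could be assigned to the wrong cell in a crowded, pseudostratified epithelium, but full-depth stacks with stained borders make that an unlikely explanation for a third of the cells. The same stacks guard against missing a tuft that lies in another focal plane. With 300 cells from each of six donors, sampling error is also small.

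The tuft itself is harder to trust, because it is scored after the virus has had 12 hours to act. That is long enough for a round of replication, during which rhinoviruses shut down host translation and disrupt the cytoskeleton and internal membranes. Infected airway cells can lose their cilia, though some laboratories see this by 12 hours and others do not. A cell that was ciliated at inoculation could therefore be bare at fixation, and the scoring rule would assign it to another cell type without any positive evidence of its identity. The mock cultures, whose cilia have never faced the virus, cannot validate that rule for infected cells.

How much could this alter the result? If the virus infected only ciliated cells and a third of them lost their tufts, the group would obtain exactly these counts. Both observers would correctly record the missing tufts, and the same injury could recur in every donor, so neither kind of agreement separates the explanations. The alternative is especially plausible because the viral receptor, CDHR3, is concentrated in the ciliated lineage, including immature cells that have yet to grow cilia. Asthmatic epithelium might support infection of secretory cells, but these stains cannot show it.

The claim is therefore not justified. The data establish that about a third of infected cells lack a tuft at 12 hours, while the proportion belonging to other lineages could be anywhere from zero to that figure. Before naming cell types, the group should stain parallel cultures for double-stranded RNA with positive markers of ciliated, secretory and basal identity, leaving cells without any marker unassigned.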